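To keep volunteers in a mood while they make choices, psychologists play a fresh film clip before each block of trials. The clips can go on moving mood ratings while their influence on choices dwindles, for reasons unknown.

Mouse geneticists measure coordination by how long an animal stays on a rotating rod. Yet a clumsy mutant with earlier sessions behind it can match normal mice, possibly because practice lets it compensate. In both fields, what a challenge does at first overstates what it does later.

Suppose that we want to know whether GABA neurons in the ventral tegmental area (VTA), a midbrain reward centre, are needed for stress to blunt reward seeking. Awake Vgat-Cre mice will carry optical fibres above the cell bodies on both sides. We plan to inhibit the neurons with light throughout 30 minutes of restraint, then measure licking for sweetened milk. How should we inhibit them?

Here, too, an intervention must work as well at the end as at the beginning. Light corresponds to the clips or the rod, and reduced firing to the effect that may shrink. If firing recovers early, the mice will undergo most of their restraint barely inhibited, and we could wrongly dismiss the neurons. The psychologist can move crucial trials forward, but we need the whole half hour.

The choice of light-driven pump therefore matters, in a way that no analogy could predict. In these cells, inhibition by eArch3.0, known for its large currents, can wane within a minute, whereas eNpHR3.0 can remain effective for 30 minutes. The cause is unknown, and laboratories' results are mixed, so choose eNpHR3.0 and test it. Allow four weeks for expression, and start with continuous 561 nm light at about 10 mW. Record firing in pilot mice for the full session, against restraint without light, and check that the last minutes are about as suppressed as the first seconds.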